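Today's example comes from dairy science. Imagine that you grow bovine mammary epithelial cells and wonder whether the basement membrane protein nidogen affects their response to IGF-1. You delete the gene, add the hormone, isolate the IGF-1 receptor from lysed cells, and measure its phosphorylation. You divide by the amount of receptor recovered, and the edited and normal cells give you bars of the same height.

Now ask yourselves which receptors had a chance to respond. IGF-1 cannot cross the membrane, yet you divided by everything in the cell. A missing matrix protein can change how much receptor sits outside while the total holds steady. If half as many were exposed and each responded twice as strongly, your bars would still match.

So you grow a second set of dishes alongside the first. Give them no hormone, because you want the starting pool, before any is internalized. Tag the intact cells with impermeant biotin, quench, lyse, and pull down with streptavidin. Receptor in that pull-down, divided by a stable surface control, is S. Receptor in the input is T. Your original ratio, less its vehicle background, is R. Set normal cells to one in every experiment, work out R times T over S, and only then average.

Show me R, S and that result together. Remember that it is an index and cannot prove direct regulation. Experience with it is narrow, too, so you must measure which way your own receptor moves, if it moves.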